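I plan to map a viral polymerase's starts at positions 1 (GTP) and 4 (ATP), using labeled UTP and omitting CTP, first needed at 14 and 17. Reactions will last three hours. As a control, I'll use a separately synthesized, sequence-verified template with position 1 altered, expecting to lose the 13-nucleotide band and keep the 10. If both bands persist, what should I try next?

Best answer: Most people would suspect leftover parental template, but a separately synthesized control has no parent to carry over.

Look instead at naming a band from its size. Anything equally large inherits the name, and remains when you remove the supposed source. Some lipid-linked oligonucleotides appear in an albumin-sized plasma peak even without albumin, possibly riding on another protein of similar size.

Your alternative occupant is RNA that starts at 4, leaks through the first stop and ends at the second. Since 17 minus 4 is 13, it mimics upstream RNA exactly. You might decide that upstream initiation tolerates your change when it never occurred on either template.

So identify the 5′ end before ordering more variants. Run both templates with γ-32P ATP as the sole label, skip phosphatase, and add an inactive-enzyme control for kinase activity. If the polymerase puts that label into the 13-nucleotide band, the band contains downstream read-through, which you must subtract. Until then, report upstream use as lying between zero and its apparent share.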